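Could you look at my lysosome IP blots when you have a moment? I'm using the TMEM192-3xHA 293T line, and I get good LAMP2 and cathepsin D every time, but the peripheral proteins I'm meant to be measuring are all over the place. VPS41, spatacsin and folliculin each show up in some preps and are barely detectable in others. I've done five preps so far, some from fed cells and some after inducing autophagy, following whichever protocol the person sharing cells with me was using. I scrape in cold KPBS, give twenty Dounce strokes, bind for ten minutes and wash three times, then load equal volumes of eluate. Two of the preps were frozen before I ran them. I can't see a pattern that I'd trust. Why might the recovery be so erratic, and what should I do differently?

From your description, I'd suspect the mixed treatments first. Folliculin and spatacsin are recruited during amino acid starvation through the Rag GTPases, but Torin or rapamycin can push spatacsin below fed levels, possibly because they trap mTORC1 on lysosomes while starvation releases it. Folliculin needn't respond to the drugs the same way, and I'm less sure about VPS41. Overgrown "fed" cells may be partly starved. Peripheral proteins also wash off while LAMP2 and cathepsin D stay put. Freezing matters mainly if it preceded the IP.

Sort your blots by exact treatment and duration, checking whether weak spatacsin goes with the inhibitors, and reprobe for mTOR. Then grow your own cells and compare fresh medium with an hour of amino acid starvation, in three paired preps. Keep everything cold, bind for three to five minutes, time the washes and elute before freezing. Normalise to LAMP2, and run inputs and an untagged control.

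If recovery still wanders, try 1 mM DSP on the cells before homogenising, as rescue would point to losses during isolation.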